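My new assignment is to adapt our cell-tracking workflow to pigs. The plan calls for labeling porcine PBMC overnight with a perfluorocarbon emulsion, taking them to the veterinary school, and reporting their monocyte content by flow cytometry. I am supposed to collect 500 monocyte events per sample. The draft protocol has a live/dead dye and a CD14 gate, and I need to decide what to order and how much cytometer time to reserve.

I can't let the live/dead dye vouch for the monocytes. Human PBMC keep their overall viability through one overnight perfluorocarbon and transport procedure, yet their CD11b+CD14+ fraction ends up about 90% below that of unlabeled cultures. I don't know that pig cells do the same, but it gives me reason to look.

CD14 alone won't settle it, since an absent cell and a cell with little CD14 both leave that gate empty. I need counting beads and a pig-validated panel that finds monocytes another way, starting with CD45, CD172a and scatter.

I'll divide one animal's PBMC between labeled and unlabeled flasks, keep harvest and travel identical, and compare absolute live monocyte counts. Matching counts mean I can confirm in more pigs and proceed. A lower labeled count becomes my planning yield.

For booking purposes, I'll allow for just 5% of the cultured unlabeled frequency. Assuming a 5% baseline, I would need 500/(0.05 × 0.05) cells. I'll order the beads and antibodies and reserve time for 200,000 live CD45+ singlets per labeled tube.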